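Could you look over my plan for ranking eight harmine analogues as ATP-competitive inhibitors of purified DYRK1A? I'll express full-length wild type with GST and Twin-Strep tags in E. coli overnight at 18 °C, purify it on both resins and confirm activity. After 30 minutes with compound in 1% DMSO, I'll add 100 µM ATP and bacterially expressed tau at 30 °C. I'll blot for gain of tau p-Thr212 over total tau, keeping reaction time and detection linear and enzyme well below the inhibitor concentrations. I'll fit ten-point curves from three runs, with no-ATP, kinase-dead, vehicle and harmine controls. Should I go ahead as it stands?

A bacterially made kinase can lack its activating phosphorylation, so I started there. DYRK1A autophosphorylates its activation-loop tyrosine as it folds and needs no upstream kinase, which makes E. coli a suitable host. The full-length protein is prone to clipping, but sequential purification will enrich intact material if the tags are at opposite ends. Any remaining active fragments carry the same ATP pocket and are shared by all eight compounds, so they are unlikely to reorder them.

Next is whether the signal belongs to the reaction you intend. Some tau sites need priming by another kinase, but DYRK1A phosphorylates Thr212 directly. Bacterial tau starts essentially unphosphorylated, and your no-ATP and kinase-dead controls would expose antibody background or contaminating activity. Harmine analogues often fluoresce, which can distort plate assays, but electrophoresis separates them from tau before detection.

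Your 100 µM ATP is probably above the enzyme's Km, so the IC50 values will exceed the inhibition constants. For competitive inhibitors tested at one ATP concentration, however, the multiplying factor is the same and the order is preserved. A single concentration cannot prove competition, but you are ranking analogues of an established ATP-site ligand. The more serious way to lose a ranking would be for the best compounds to titrate the enzyme and all appear equally potent, and keeping enzyme well below inhibitor rules that out.

Finally, the preincubation could mislead if the compounds acted on a transient form of the kinase. DYRK1A does have a folding intermediate with distinct inhibitor sensitivity, but your purified enzyme is already mature, and you are measuring newly phosphorylated tau. Thirty minutes should be ample for small, reversible ligands like these to equilibrate.

Yes, go ahead as it stands. I am confident that ten-point curves from three runs, within your linear ranges and anchored by harmine, will give a sound ranking at this ATP concentration, with analogues that the scatter cannot separate simply counting as ties.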